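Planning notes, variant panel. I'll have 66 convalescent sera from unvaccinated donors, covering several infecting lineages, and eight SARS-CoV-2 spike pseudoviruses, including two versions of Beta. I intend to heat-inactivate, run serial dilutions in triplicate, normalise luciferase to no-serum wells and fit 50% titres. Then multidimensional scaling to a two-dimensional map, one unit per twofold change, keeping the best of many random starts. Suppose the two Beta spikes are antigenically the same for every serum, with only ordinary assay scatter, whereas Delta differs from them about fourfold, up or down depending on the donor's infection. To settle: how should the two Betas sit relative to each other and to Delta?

The map places each virus by its distances to the sera, so two spikes with the same titre profile are drawn to the same spot. Assay scatter will separate them a little. If each titre is uncertain by roughly half to one twofold step, averaging over 66 sera should leave a positional error of a few tenths of a unit. Scatter would need to be several times larger to rival a fourfold difference.

The other risk is weak geometry. If the sera all clustered together or lay along a line, the Betas could slide around an arc or land in mirror-image positions with almost equal fit. Your donors cover several lineages, and Delta differs in both directions, which gives the map useful anchoring. Many random starts also make an accidental split unlikely to survive as the best solution. Those opposite differences won't cancel, because each serum's distance is fitted separately.

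Expect the two Betas to overlap or sit close together, probably within about half a unit, with Delta clearly separate and about equally far from both. That distance should be roughly two units, perhaps somewhat more, since sera lying off the Beta–Delta axis register only part of the separation. The small gap between the Betas is a useful indication of your map's noise.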